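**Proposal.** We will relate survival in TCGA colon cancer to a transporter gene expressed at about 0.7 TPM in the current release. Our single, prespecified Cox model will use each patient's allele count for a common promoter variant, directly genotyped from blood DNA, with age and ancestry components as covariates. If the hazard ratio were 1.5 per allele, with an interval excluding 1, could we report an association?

**Review.** Most readers will think first of confounding by ancestry, which the covariates already address.

I paused instead over the pairing of a faint transcript with one data release. An interval cannot reflect a processing decision that is the same throughout the analysis. When weak expression is the predictor, that omission matters: standard pipelines can rank the same patients quite differently, possibly through their handling of sparse reads, and so support different survival conclusions.

That problem requires an expression estimate to enter the model, and here none does. The predictor comes from DNA, and RNA supplies no covariate. Requantifying every tumour would leave the hazard ratio exactly where it was.

Run the analysis as written. The supposed result would support an association between genotype and survival in this cohort, which you can report per allele with its ordinary interval.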